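**Class exercise: interpreting a small difference**

"The iron carrier barely improved growth, so the bacteria can't use it." That verdict may be wrong if the medium contains casamino acids, a protein digest that can supply an unidentified carrier of its own. The control is already fed. Generally, an addition reveals only the effect that the background has left available.

**Problem**

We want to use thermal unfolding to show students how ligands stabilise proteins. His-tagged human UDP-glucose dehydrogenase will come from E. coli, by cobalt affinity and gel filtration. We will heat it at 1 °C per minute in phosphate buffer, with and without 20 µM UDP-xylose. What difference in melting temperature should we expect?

**Solution**

The reference sample was made in cells that could furnish a similar ligand. E. coli is our protein digest, and its contribution is UDP-4-keto-xylose, which mimics UDP-xylose and remains on roughly three subunits in four after gel filtration. We would be comparing mostly occupied enzyme with occupied enzyme. The shift will probably understate the ligand's effect, although its size can't be predicted. The same inhibitor explains this preparation's lag and high apparent Km values.

A microbiologist can change medium, but we must dislodge something bound. Before elution, pass 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, through the column. Allow about 20 column volumes initially, exclude glycerol, and continue until the 260 nm peak is over. Boil a dialysed aliquot for one minute and centrifuge it. Run the melts once the supernatant's nucleotide absorbance at 262 nm is near zero.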